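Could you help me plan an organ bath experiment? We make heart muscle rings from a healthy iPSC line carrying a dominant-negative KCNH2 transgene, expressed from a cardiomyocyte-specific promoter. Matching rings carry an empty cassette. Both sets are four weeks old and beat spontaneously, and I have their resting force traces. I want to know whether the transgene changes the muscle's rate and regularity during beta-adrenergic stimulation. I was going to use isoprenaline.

Isoprenaline suits this experiment. It becomes a doubtful substitute when you are asking about nerve-triggered arrhythmia and the KCNH2 variant also acts in sympathetic neurons, potentially making them overactive. Your promoter confines the defect to cardiomyocytes, and your question concerns their receptor response, so you can use the rings you have.

1. Let them settle at 37 °C with consistent preload, and titrate calcium to half-maximal contraction.
2. Record a fresh baseline, then increase isoprenaline stepwise to 1 µM. Prepare the solution that day and run vehicle controls alongside.
3. At each plateau, measure rate, force and the standard deviation of interbeat intervals over a fixed window. Review the whole trace for premature beats.
4. Compare changes from baseline between transgenic and empty-cassette rings, repeating across independent differentiations and accounting for batch in the analysis.

Make sure the empty-cassette rings accelerate, which shows that the drug is working. If extra beats appear, follow up with voltage measurements. If the rhythm stays even, report that the muscle remained regular under beta-adrenergic stimulation at these concentrations.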